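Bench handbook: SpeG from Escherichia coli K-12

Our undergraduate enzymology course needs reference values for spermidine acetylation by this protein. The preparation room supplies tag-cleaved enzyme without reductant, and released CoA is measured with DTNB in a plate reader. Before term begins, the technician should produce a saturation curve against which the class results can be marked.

1. Store the enzyme in 4 mM spermidine, and make its 40× working stock in 0.4 mM. Never use plain buffer for the reference curve. Polyamine also occupies a regulatory site between subunits, and SpeG deprived of it can appear up to about a thousand times less efficient.
2. Dilute twentyfold into double-strength spermidine solutions and pre-incubate 50 µL per well, so the enzyme adjusts to each concentration. No standard time exists, so extend the wait until rates level off.
3. Start with 50 µL of 2 mM acetyl-CoA. The familiar enzyme-last start would skip that adjustment.
4. Stop with guanidine-HCl near 10% consumption to approximate initial rates. Add DTNB and read at 412 nm against enzyme-free blanks and thiol standards.
5. Add 10 µM to each final concentration, S, because the enzyme brings spermidine along. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ) with n free and fixed at 1, since spermidine can remain cooperative.
6. Run a matched control with polyamine-free enzyme, because the benefit needs checking for each homolog. Record both addition orders.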